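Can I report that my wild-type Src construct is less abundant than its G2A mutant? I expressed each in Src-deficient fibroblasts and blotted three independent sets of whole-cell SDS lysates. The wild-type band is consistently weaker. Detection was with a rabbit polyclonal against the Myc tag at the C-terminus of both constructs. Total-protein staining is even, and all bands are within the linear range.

Dismissing this difference as an effect of myristate on detection would throw away a valid result. That concern arises with sera raised against unmodified peptides near the N-terminus, which can miss the myristoylated form. Your antibody binds a C-terminal tag, far from Gly2, and should recognize both proteins equally.

Go ahead as usual. Subtract background, divide each band by its lane's total-protein signal, and report the ratio of wild type to mutant with its spread across your replicates.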